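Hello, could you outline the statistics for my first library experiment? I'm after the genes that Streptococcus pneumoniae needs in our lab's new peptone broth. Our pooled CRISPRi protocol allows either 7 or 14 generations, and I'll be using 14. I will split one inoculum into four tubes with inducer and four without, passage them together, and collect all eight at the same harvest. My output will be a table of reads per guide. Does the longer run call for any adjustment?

No, your counts can go straight into the standard analysis. Run length becomes a problem when you compare fold changes from screens of different lengths. In a pooled pneumococcal CRISPRi library, a 14-generation condition does not simply give double the log2 fold changes of a 7-generation condition, so dividing by generations can suggest false differences. Your only contrast is induced against uninduced at a shared harvest, which involves no conversion between durations.

Here is the plan.

1. Load the raw counts for all eight tubes into DESeq2, removing guides with poor coverage in the uninduced tubes.
2. Fit ~ induction, with uninduced as the reference.
3. Test with lfcThreshold=1 and alpha=0.05 to find guides whose abundance changes by more than twofold.
4. Keep the significant guides with negative fold changes and map them to their target genes or operons.

State in your methods that the values describe 14 generations in peptone broth, and report the depleted targets as the ones needed for normal growth there.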